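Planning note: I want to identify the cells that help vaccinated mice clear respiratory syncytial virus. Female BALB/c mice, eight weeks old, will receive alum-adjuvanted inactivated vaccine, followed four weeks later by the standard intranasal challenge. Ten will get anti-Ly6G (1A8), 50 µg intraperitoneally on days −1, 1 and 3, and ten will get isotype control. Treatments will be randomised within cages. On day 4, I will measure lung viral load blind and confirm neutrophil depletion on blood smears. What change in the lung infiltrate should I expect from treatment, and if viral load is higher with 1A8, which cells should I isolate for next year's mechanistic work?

I start with what the control lungs will contain. Alum-adjuvanted inactivated RSV vaccine primes a Th2 response in BALB/c mice, so challenge should bring in many eosinophils alongside neutrophils and CD4 T cells. Eosinophils have antiviral activity, which makes them real candidates for helping clearance.

Randomisation within cages and blind measurement deal with cage effects and scoring bias, and the isotype covers the general effects of injecting antibody. Rebound neutrophil production is possible, but the course is short and the smears will reveal a gross failure of depletion. Using 1A8 also avoids the Ly6C cross-reactivity of anti-Gr-1, which would remove monocytes and some T cells.

But specificity for Ly6G only means specificity for neutrophils if nothing else in these mice expresses it. As I recall, a subset of mouse eosinophils expresses Ly6G under IL-5-rich, allergic-type conditions, which is just what this vaccine creates. I am not sure how large that subset would be here, or how efficiently this dose would remove it. Neutrophil loss could also alter eosinophil recruitment indirectly. Either way, the groups could differ in two granulocyte populations, and a blood smear showing that neutrophils have gone would say little about eosinophils in the lung.

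So I expect fewer lung neutrophils, quite possibly with fewer eosinophils too. A higher viral load would fit a contribution from either, and choosing neutrophils on that result alone risks spending next year on the wrong cell.

I would add absolute lung counts of both populations in the same day-4 mice, identifying eosinophils as Siglec-F-positive, CD11c-low cells and neutrophils without relying on Ly6G, which the injected antibody masks. If eosinophils are preserved, I would isolate neutrophils. If both fall, I would isolate both and require an eosinophil-directed depletion, such as anti-IL-5, before committing the mechanistic work to either.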